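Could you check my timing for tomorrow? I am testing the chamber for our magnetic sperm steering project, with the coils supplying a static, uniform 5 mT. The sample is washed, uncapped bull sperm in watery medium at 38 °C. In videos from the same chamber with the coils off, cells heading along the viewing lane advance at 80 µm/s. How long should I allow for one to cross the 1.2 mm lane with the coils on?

Allow about 15 seconds, which is 1,200 µm divided by 80 µm/s.

Coils-off recordings can underestimate speed when the sperm's head sits in a magnetic cap. A static field can then make it about 1.6 times faster, probably because restraining the head's side-to-side rotation changes the flagellar waveform. Your cells are uncapped, so the field has no cap through which to hold the head. Use the speed you measured without correction, and let the recording run somewhat longer to catch the slower cells.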